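Magnesium-free buffer is meant to unblock certain receptors so that their effect on gut hormone release can be measured. However, cultured intestinal glands can detach in it, probably because their adhesion proteins need magnesium. Glands lost in washes lower the signal. More generally, attachment during preparation does not guarantee attachment during the assay.

Exercise.

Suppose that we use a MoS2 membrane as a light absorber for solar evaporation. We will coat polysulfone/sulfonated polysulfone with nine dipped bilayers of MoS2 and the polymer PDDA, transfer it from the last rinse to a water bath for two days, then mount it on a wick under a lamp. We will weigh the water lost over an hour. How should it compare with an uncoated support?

Solution. The working layer has a long soak between being made and being tested. If its grip is weak, some will leave, and the test will credit a full layer with the output of a partial one.

The dark coating should speed evaporation by absorbing light. But just as washed-away glands release no hormone into the assay, MoS2 left in the bath absorbs nothing under the lamp. Expect a gain that may be small and erratic, understating the material's worth. No missing ion is implicated here, so the fix differs.

Never-dried coatings of this kind can float off the support as a brown film. Dry the membrane at 60 °C for 10 minutes before it enters the bath, which prevents visible peeling, plausibly by tightening contact. Do not dry it through, because the support must still pass water. Expect to lose about two-fifths of the permeability with free PDDA, or about one-fifth with a nanosheet polycation, and confirm even coverage before switching on the lamp.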